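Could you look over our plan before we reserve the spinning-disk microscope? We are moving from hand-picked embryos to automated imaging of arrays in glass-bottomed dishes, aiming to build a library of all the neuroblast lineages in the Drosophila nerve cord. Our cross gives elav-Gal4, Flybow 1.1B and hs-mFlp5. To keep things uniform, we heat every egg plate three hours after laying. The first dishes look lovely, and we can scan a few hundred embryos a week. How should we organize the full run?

Scaling up one early shock is the natural plan, but it will leave about a fifth of the lineages scarce on any microscope. The color switch apparently happens in delaminated neuroblasts, often after one division, so those that delaminate late are poorly sampled.

Split your one-hour, 25°C collections into two streams, and shock each once on sealed agar plates at 37°C. Begin with 28 minutes and tune for separable clones.

Heat the first stream at stages 5–8 (2.5–3.5 hours), then give it 16–18 hours at 14.5°C and 5.5 hours at 25°C. Heat the second at stage 11 (6–7 hours), then give it 20 hours at 14.5°C and 2 hours at 25°C. Scan them live in separate dishes at stages 16–17, drawing early lineages from the first stream.

First-born neurons will often be unmarked, so annotate omissions against dye-labeled references. These timings rest on limited evidence, and NB5-5 may never appear. Review lineage totals for each stream weekly, and retime shocks toward delamination for the rare ones.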